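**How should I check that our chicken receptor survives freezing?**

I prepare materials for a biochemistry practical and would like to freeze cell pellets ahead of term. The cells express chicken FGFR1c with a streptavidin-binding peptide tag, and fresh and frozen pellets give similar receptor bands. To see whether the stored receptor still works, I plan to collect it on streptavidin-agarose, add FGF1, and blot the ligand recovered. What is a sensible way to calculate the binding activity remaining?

**Best answer**

The pairing of FGF1 with streptavidin-agarose is what catches my eye. That ligand can attach strongly to the resin without any receptor, so a ruined preparation could still give a convincing band. If the beads contribute as much signal as fresh receptor does, complete loss of activity would read as only a 50% drop.

Build your check around FGF2 instead. It is the more basic protein, but it can be recovered in a receptor-dependent way on these beads.

1. Take about two million cells from each of the fresh and frozen stocks. Extract in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 plus protease inhibitors, with a short sonication and a clearing spin.
2. Mix each extract with equilibrated resin at 4°C for an hour, then rinse with extraction buffer and PBS.
3. Set up a third tube holding the same volume of empty resin.
4. Incubate all three with 5 µg FGF2 apiece at 4°C for an hour. You can leave out heparin.
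5. Wash in extraction buffer with the Nonidet P-40 raised to 0.3%, and finish with PBS.
6. Release the proteins in Laemmli buffer and blot for FGF2 and the receptor.

Look at the third tube first. It should contain much less ligand than the fresh sample. Otherwise, change the amount of resin or number of washes before calculating anything. This check matters because experience with the procedure is limited, and background may vary with the support, blocking and dose.

For each preparation, calculate B = (FGF2 recovered − FGF2 on empty resin) / receptor recovered. The percentage of binding remaining is 100 × B(frozen) / B(fresh).

The starting dose is around 600 nM in 500 µL, so try lower concentrations before concluding that freezing leaves affinity unchanged. If the class must use FGF1, first test different supports and blocking treatments with that ligand alone.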